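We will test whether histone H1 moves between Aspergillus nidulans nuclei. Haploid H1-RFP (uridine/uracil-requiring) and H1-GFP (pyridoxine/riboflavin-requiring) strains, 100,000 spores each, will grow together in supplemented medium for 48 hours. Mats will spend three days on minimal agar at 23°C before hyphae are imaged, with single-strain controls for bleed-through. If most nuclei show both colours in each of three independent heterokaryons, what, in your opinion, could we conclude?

The complementary requirements should maintain hyphae containing both nuclear types, and the single-strain controls will show whether dual colour is an optical artefact.

Minimal medium would also support diploids or prototrophic recombinants, whose nuclei could encode both tags. However, vegetative nuclear fusion in A. nidulans is rare, with diploids typically recovered at very roughly one per million conidia. The heterokaryon already grows by complementation, so a diploid would at most form a local sector in three days, and the schedule is too short for sexual progeny to take over. Neither could plausibly account for most nuclei in three independent heterokaryons.

Because H1 is made in the cytoplasm and then imported, the sharing can include newly synthesised protein as well as any released from chromatin, and these images will not separate the two routes.

You could conclude that H1 encoded by one nucleus reaches and accumulates in nuclei of the other genotype. The nuclei draw on a common cytoplasmic pool of H1 instead of keeping their own gene's product to themselves.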